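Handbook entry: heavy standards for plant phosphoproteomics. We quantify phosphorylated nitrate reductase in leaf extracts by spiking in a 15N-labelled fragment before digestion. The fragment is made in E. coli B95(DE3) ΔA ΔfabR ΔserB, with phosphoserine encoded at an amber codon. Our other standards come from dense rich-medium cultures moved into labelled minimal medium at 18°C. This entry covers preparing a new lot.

Grow this standard from low density in complete labelled medium, and express it warm. The host lacks release factor 1, so ordinary tRNAs can misread the amber codon. Our usual procedure can give plentiful protein with up to 90% lacking phosphate.

1. Grow about ten fresh cotransformants overnight at 37°C in buffered, glucose-rich, non-inducing medium with antibiotics, to keep expression off.
2. Dilute 1:100 into labelled Celtone complete, which also provides the serine this strain needs.
3. Shake at 37°C and add 1 mM IPTG at OD600 0.6–0.8. Never concentrate the cells, since they should be growing exponentially.
4. Express at 37°C to favour correct incorporation. Move towards 25°C only for solubility.
5. Run purified protein on Phos-tag beside an unphosphorylated control, because yield hides misreading. The phosphorylated fraction is shifted intensity divided by shifted plus unshifted intensity.
6. Confirm by mass spectrometry and correct the standard's concentration, since 10–20% typically remains unmodified.

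Evidence across sites is thin, so first try each new fragment in unlabelled medium at 25, 30 and 37°C.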